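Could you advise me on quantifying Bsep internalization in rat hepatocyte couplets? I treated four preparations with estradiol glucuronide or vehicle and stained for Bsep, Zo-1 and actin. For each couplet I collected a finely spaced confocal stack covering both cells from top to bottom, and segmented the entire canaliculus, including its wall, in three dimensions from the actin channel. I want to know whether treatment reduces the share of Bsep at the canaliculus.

The usual first choice is canalicular signal divided by total signal, and that is right here. It becomes unreliable in single thin sections, probably because one plane may cross either lumen or microvilli, and those call for measuring at the junction peaks. Your stacks contain the whole canaliculus, so all its membrane is counted wherever it lies. Subtract background, sum Bsep within the canalicular volume, and divide by the sum for the whole couplet. Then compare treatment with vehicle, using preparations as replicates.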